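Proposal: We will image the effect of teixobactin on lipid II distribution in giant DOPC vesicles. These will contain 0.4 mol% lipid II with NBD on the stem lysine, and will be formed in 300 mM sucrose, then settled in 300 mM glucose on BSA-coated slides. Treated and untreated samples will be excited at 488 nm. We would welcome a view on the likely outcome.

Review: The whole readout comes from a small molecule carrying a sizeable substituent, and such additions can shut out a partner that needs the same space. With lipid II, a lysine dye can leave vesicles looking uniform under a defensin that does cluster the natural lipid. The probable reason is that this defensin engages the pentapeptide on which the dye sits.

Your ligand, though, is teixobactin. It binds the pyrophosphate and adjoining sugar, leaves the stem free, and is known to cluster the lysine-labelled probe. I see no reason to change the label.

At an effective dose, expect fluorescence to gather into bright patches on treated vesicles, while untreated rims remain even. Proceed as written, using the same acquisition settings for both.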